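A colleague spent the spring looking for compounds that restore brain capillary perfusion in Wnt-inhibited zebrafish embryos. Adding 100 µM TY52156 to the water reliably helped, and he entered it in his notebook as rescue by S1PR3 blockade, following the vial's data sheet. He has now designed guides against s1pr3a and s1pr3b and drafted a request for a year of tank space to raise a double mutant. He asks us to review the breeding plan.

The choice of genes rests entirely on a mammalian drug label. In zebrafish embryos, TY52156 at this concentration appears to act selectively on S1pr1, so he could spend a year breeding the wrong mutants. Brain capillaries also express s1pr1 and very little s1pr3b.

Other labeled drugs would not settle the matter. VPC23019 at 50 µM seems to block at least four subtypes, and JTE013 at 50 µM may miss even S1pr2.

Because these assignments rest on limited phenotypic evidence, he should identify the target before requesting tanks. He should inject one-cell embryos separately with s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg) mRNA, and titrate s1pr3b as well. Once the phenotypes are reproducible, he should apply 100 µM TY52156 or vehicle from 5.5 to 24 hours post fertilization and see which become less frequent. If only the S1pr1 phenotype is rescued, he should test transient s1pr1 knockout under Wnt inhibition, expecting partial recovery of perfusion. The breeding plan should follow that result.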